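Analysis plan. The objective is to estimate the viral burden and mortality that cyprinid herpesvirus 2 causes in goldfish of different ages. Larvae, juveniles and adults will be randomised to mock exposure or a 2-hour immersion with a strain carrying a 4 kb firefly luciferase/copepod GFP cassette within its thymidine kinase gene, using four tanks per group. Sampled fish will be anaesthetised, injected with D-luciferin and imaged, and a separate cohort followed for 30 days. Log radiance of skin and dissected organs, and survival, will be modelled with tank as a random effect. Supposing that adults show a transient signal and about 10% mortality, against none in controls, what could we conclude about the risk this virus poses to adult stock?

Radiance will report where and when the tagged virus expresses luciferase, and survival will measure the harm that this strain causes. Applying either to farmed stock requires the strain to behave like the untagged virus.

Reporter expression alone might impose only a small cost, but the position of this cassette matters. An insertion of 4 kb within the thymidine kinase gene is expected to inactivate it. Herpesviruses often grow normally in culture without this enzyme yet are attenuated in animals, where it helps supply DNA precursors in non-dividing cells. The size of any effect here is unknown, but it would most likely lower both burden and mortality. It could also be greater in adults than in rapidly growing larvae, so sharing one strain does not protect the age comparison. Mock controls cannot reveal this bias.

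We will therefore add groups exposed to the parental strain at the same dose and temperature at each age, comparing survival and organ viral DNA by qPCR. Radiance will be treated as representative only if the strains agree closely. Loss of signal will not be read as clearance, since latent virus may emit no light.

Without that comparison, the result would show only that the tagged strain produces a transient detectable infection and kills about 10% of adults under these conditions. It would not establish that adult stock is at low risk, because wild-type losses could be substantially higher.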